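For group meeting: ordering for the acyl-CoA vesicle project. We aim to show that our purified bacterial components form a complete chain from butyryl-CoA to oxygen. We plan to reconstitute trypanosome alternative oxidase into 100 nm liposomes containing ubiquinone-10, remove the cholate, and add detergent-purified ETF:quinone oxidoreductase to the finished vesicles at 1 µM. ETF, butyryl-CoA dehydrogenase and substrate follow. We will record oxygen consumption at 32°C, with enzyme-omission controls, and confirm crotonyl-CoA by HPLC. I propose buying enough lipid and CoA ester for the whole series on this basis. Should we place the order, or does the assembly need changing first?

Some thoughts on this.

The step that could force a redesign is adding the oxidoreductase after the cholate is gone. A protein that spans the bilayer would usually insert poorly that way. However, canonical ETF:quinone oxidoreductase is monotopic, dipping a hydrophobic surface into one leaflet to reach the quinone. Assuming yours belongs to that family, it should bind finished vesicles, and late addition helpfully leaves it all facing outward, where ETF, the dehydrogenase and the impermeant CoA ester will be.

Could the two membrane enzymes fail to communicate? Alternative oxidase is also monotopic and may end up on either face, but ubiquinone-10 reaches both leaflets and oxygen crosses freely, so its orientation should matter little. The oxidase uses ubiquinol, and oxygen reduction provides a strong pull on the upstream flavin equilibria. I see no obvious problem with 32°C either.

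Then there is the detergent that comes along with 1 µM protein. Modest carryover could make the vesicles leaky, but neither enzyme pumps protons and you aren't measuring a gradient. It would take enough to dissolve the vesicles or inhibit an enzyme, which is unlikely from a reasonably concentrated stock.

That leaves a misleading signal. Reduced dehydrogenase and ETF can react slowly with oxygen directly, giving some oxygen uptake and crotonyl-CoA without a complete chain. Your omissions of the oxidoreductase and the oxidase measure that background, while HPLC ties the additional oxygen consumption to the intended reaction.

I'm fairly confident the assembly will work as designed, so place the order for the series.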